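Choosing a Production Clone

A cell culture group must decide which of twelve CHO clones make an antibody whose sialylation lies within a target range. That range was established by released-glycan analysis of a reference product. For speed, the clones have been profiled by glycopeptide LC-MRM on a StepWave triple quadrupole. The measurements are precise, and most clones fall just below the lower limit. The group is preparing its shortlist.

Most analysts would lower the cone voltage, see the same percentages and reject the low clones. Yet sialic acid can be lost during spraying and drying regardless of cone voltage or source offset, making an acceptable clone appear deficient.

Before shortlisting, quantify this loss as F = D/(D + P). Here P is a sialylated parent's area, and D is the area of its product lacking one sialic acid at the same retention time. The native smaller glycoform must elute separately.

The decisive step is to vary desolvation temperature, desolvation gas flow and capillary voltage jointly, using a factorial design with replicated center points. At 0.15 mL/min, reasonable starting values are 400 °C, 400 L/h and 3 kV. Fit both F and parent signal, and select minimal fragmentation with adequate sensitivity. Temperature and gas are likely to dominate, but evidence across peptides and instruments is limited, so screen cone and offset too.

Next, correct residual response differences against released-glycan HILIC with fluorescence detection, and verify the correction on independent samples. Rerun the clones before comparing them with the target.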